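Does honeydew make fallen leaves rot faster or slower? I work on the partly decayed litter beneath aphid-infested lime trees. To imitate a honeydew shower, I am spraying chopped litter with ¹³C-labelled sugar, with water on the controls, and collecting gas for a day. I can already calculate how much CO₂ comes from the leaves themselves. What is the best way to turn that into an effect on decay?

You need a second flux, gross nitrogen mineralisation, because leaf-derived CO₂ could point the wrong way. Decomposers may take their energy from your spray while digesting leaves harder for nitrogen. Simply tracking ammonium concentration misses whatever they reabsorb.

Run ¹⁵N pool dilution beside your gas jars:

1. Make three equally moist subsamples per sprayed or control replicate, and distribute a little 99 atom% ¹⁵NH₄Cl through each, about 3 mg N per kg.
2. Extract them in 1 M KCl after 0, 4 and 24 hours respectively.
3. Trap the ammonium in acid by MgO diffusion, and measure M, its nitrogen per litter mass, and E, its ¹⁵N atom% excess.
4. For elapsed time t, compute [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). With no change in M, compute (M/t) × ln(E₀/Eₜ).

Express both fluxes as sprayed minus control. Trust a direction more when they agree. Less leaf CO₂ with more ammonium production means decoupling, and does not show slower rotting.

The support for this comes from limited soil work, so pilot your strongest spray and sample sooner if ammonium becomes unmeasurable.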